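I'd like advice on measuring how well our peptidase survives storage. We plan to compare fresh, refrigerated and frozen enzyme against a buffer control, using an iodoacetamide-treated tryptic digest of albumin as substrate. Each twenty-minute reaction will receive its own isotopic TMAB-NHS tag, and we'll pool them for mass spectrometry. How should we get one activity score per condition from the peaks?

Each storage condition is paired with a separately made reagent, which you are assuming does just one job. Reactive mixtures can add things at other sites, lowering the yield of the form you expect. Hydrogenating a nitro compound of the morphine family in hydrochloric acid, for instance, can chlorinate some of the product, by a route still unexplained.

If the frozen sample's tag diverted some peptide in this fashion, your score would count it as digested, and damaged enzyme might pass as healthy. Diversion in the control would make every sample look less active.

The particular hazard with TMAB-NHS is impurities that can iodinate Tyr and His and cyanylate Cys. Your alkylation should protect Cys, but does nothing for the other two. Include iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da) in the search. By default, keep all peptides with any of the three residues out of the score, including their unmodified forms, and expect that to cost most of the library, since albumin is rich in Cys. From the remainder, choose a fixed set that fresh enzyme partly cleaves, average 1 − enzyme intensity/control intensity, and rotate the tags between replicates.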